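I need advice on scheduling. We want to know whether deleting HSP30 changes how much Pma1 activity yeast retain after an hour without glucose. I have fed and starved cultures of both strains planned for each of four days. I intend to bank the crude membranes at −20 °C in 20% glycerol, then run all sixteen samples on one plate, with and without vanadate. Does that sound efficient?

Assay each day's four preparations that same day. Starvation already cuts Pma1 activity by around four fifths. Freezer storage, which costs about half even in glycerol, can push the remainder below detection. Your starved strains could then look identical because only vanadate-sensitive background remains.

Measure rates without inhibitor, with 400 µM vanadate and with 40 µM oligomycin, using fed wild type as the positive control. Provided neither strain has oligomycin-resistant transporters, Pma1 = (total − vanadate rate) − (total − oligomycin rate). Storage losses are only loosely established, so freeze a spare portion to check yours.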